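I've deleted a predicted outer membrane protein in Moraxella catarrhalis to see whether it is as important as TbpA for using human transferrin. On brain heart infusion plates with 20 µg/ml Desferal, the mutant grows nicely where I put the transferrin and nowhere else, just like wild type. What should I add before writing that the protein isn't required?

Cells lacking TbpA itself can grow normally on transferrin at that concentration, even when the surrounding agar stays blank. Your result therefore leaves the question open.

Add a tbpA-null strain and repeat from 10 to 50 µg/ml in steps of ten. Interpret your mutant only where the null gives nothing and wild type remains vigorous, probably from about 30 upward. Examine both extremes of that window. A protein as necessary as TbpA should be needed at both, whereas a defect confined to the highest doses suggests a supporting role. Complement any defect you find.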